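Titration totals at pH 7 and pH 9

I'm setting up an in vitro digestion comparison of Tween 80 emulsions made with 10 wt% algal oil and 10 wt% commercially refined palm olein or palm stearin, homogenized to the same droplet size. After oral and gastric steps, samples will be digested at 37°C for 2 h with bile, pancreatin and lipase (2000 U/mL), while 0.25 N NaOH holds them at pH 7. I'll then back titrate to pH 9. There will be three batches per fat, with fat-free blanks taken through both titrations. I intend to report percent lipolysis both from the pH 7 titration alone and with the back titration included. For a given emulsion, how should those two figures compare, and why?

A pH-stat responds to released protons, so it counts a fatty acid only when that acid ionises. Long-chain fatty acids in bile micelles and at droplet surfaces have apparent pKa values of roughly 6.5 to 8 or higher. A substantial fraction therefore remains protonated and uncounted at pH 7. Raising the pH to 9 reveals most of it.

Other components also consume base over that interval. With no fat digestion at all, proteins, bile components and any bicarbonate or phosphate would still give a sizeable back titre, and Tween 80 hydrolysis could add some acid. Matched fat-free blanks taken through both titrations remove this background, including most of the surfactant contribution when they contain the same Tween. Undigested fat would then read near zero by either method, since refined oils contain little free acid.

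Lipase could also keep working during the rise to pH 9. However, a prompt titration adds only minutes after two hours of digestion, when the rate has usually fallen greatly. This should be small beside the accumulated pool of un-ionised acid.

For each emulsion, the blank-corrected figure including back titration should be clearly higher, plausibly by a rough factor of 1.3 to 2 or more, depending on fatty acid composition, bile and calcium. It is the better estimate of total lipolysis, while the pH 7 figure represents only the fatty acids that gave up their protons under digestion conditions.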